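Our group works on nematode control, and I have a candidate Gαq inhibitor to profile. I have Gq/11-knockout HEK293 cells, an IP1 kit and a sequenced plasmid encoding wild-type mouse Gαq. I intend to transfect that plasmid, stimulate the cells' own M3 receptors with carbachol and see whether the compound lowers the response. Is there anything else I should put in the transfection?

Your plan is fine. Extra plasmids matter with nematode Gαq, which can stay silent in these cells until the chaperone RIC-8A and additional M3 are supplied together, even when neither helps alone. Your construct is mouse Gαq, which responds through endogenous M3 and needs neither addition.

Transfect it alongside an empty-vector control, titrate carbachol after 48 hours and subtract unstimulated from stimulated IP1. Results are mixed between labs, so check that your response rises with dose and exceeds the control. Then choose a dose from that curve and test your compound.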